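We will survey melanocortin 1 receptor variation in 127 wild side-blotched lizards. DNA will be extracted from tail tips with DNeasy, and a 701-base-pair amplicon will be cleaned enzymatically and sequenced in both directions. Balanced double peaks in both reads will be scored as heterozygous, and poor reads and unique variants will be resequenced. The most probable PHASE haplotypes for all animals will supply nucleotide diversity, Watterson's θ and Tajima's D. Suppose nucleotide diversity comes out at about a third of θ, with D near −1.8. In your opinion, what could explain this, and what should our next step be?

Diversity at a third of θ, with D near −1.8, indicates an excess of rare variants. Plausible causes are population expansion, purifying selection on mildly harmful variants, or recovery from a selective sweep. Pooling localities that each carry rare private alleles could also contribute.

Could PHASE create the pattern by assembling false haplotypes? It may well misplace rare variants, but θ depends on the number of segregating sites, and nucleotide diversity on the allele frequencies at each site. Swapping alleles between a lizard's two chromosomes changes neither, so D is also unchanged, and keeping every animal avoids bias from discarding uncertain phases. False singletons would lower D, but your bidirectional reads and resequencing address those.

The excess of rare variants therefore stands, and the next step is to sequence several unlinked neutral loci in the same lizards. Similarly negative values there would favour demography, whereas an outlying Mc1r would favour selection. Assess this with coalescent simulations, and compare synonymous with nonsynonymous variants to help distinguish purifying selection from a sweep.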